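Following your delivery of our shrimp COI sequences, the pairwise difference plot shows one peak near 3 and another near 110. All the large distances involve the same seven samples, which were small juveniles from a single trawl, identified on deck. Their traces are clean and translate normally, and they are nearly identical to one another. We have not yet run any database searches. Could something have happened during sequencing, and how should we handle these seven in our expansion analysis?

Those seven are very probably a second species, misidentified on deck, which is easily done with juveniles. On a standard 658 bp barcode, 110 differences is about 17%, typical of separate shrimp species. Sequencing errors would not produce the same clean changes in seven samples. The peak near 3 reflects differences within species, and the one near 110 reflects comparisons between them.

1. Search all seven, plus a few from the main group, against BOLD and GenBank. A match of about 98% or better to another shrimp effectively settles it. No close match may just mean the species has no reference sequence.
2. Examine any retained specimens under a microscope, and keep them as vouchers.
3. If the match is to something implausible, such as another organism handled on deck or in the lab, re-extract two or three from clean abdominal muscle and send us the sample IDs so we can check the plate. A nuclear pseudogene is unlikely given the normal translation, but sequencing 16S would test that.
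4. Exclude the seven and recalculate the mismatch distribution, tau, diversity and neutrality statistics. You should be left with the single peak near 3.

Report the exclusion and its reason in your methods. Seven are too few for their own expansion estimate, but do check the identity of any other juveniles from that trawl.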